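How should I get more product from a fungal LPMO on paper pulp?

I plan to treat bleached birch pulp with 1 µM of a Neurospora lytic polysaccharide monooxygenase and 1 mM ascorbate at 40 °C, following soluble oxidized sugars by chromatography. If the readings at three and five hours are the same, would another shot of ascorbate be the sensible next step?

Best answer: Test that first. When the bacterial LPMOs mgLPMO10 and ScLPMO10C stall on microcrystalline cellulose at 50 °C with 1 mM ascorbate, fresh enzyme restarts them, ascorbate doesn't, and both together yield less than enzyme alone. If your fungal enzyme behaves likewise, that shot would achieve nothing.

Divide the well-mixed, stalled slurry among replicate tubes. Add buffer, enzyme, ascorbate or both, at the starting doses and equal volumes. After about 20 hours, filter and compare oxidized sugar gains over buffer. Use the single addition that restarts production and at least matches the pair, or both if the pair wins.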